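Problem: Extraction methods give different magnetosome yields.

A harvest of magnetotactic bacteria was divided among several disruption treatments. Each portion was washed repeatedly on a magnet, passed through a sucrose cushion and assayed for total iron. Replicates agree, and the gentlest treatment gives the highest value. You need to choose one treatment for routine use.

Check lysis before choosing. Unbroken cells are magnetic and can survive repeated washes and a 60% sucrose cushion. Only about 25–45% of their iron may be magnetite, so poorer lysis can raise the reading.

Count DNA-stained cells before and after disruption to obtain the unlysed fraction, u. The estimated fractional excess is k × u / [f × (1 − u)], with magnetite share f of 0.25–0.45 and cell recovery relative to magnetosomes, k, of 0–1. At 90% lysis and equal recovery, that is 25–45%. Do not credit differences within your calculated range. If electron microscopy reveals cells, disrupt, purify and assay again.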